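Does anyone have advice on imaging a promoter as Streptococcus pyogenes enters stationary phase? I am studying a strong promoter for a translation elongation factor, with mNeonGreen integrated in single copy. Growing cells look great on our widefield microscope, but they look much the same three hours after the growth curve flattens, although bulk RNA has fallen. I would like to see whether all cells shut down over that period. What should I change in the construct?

Stable mNeonGreen outlasts its transcript, so append the species' own full ssrA degradation tag with its last three residues changed to LDD. The usual E. coli choice, ASV, leaves single-copy cells almost invisible here. LDD, despite its reputation as non-degradable, keeps them visible and loses about half its signal within three hours of blocked translation.

Put untagged and promoterless controls at the same site. In RPMI-based defined medium, start at 100× and roughly 300 ms, and confirm that growing cells clearly exceed promoterless background.

If the strain is susceptible, calibrate during exponential growth with 100 µg/mL spectinomycin beside a water control. Subtract background, then calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Do this yourself, because the guidance rests on one strain and promoter.

Image during growth, at arrest and hourly afterward, expecting cells to dim without going dark. Repeat the block at arrest, when decay may differ, and compare treated and untreated distributions before calling bright cells active. This resolves shutdown over hours, but is too slow for minutes.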